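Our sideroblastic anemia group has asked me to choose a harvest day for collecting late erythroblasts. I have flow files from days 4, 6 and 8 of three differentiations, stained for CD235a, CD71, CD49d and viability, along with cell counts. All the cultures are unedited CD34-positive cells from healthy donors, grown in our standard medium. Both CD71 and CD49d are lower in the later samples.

A hasty answer would pick the day with the dimmest staining, and might count debris, dying cells or nonerythroid cells as late erythroblasts. I need clean gates before I compare anything.

Do I have reason to doubt the markers themselves? They can mislead when heme synthesis is defective or cells are loaded with iron. Both may then fall while the cells remain immature, and I would need morphology, checked by rescue, to establish the direction. But these are healthy, unedited cells in standard medium. The group studies anemia, yet nothing in these cultures disturbs heme or iron. This is the normal differentiation for which marker staging was established, so I'll use it.

First, I'll check compensation and confirm that staining and instrument settings were comparable across the acquisition days.

Second, I'll exclude debris, doublets and dead cells, and select CD235a-positive events.

Third, I'll apply our usual early, intermediate and late gates on CD71 and CD49d, keeping them the same for every sample. I'll read declining expression as advancing maturation. The panel has no nuclear stain, so I'll note that the dimmest events may include reticulocytes.

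Fourth, I'll calculate the late-gate fraction of live cells for each culture and day. Multiplying that fraction by the viable cell count gives the yield. I'll treat each differentiation as one replicate and show all three, so that variation between them is visible.

Fifth, I'll recommend the day that gives the best yield of late cells with acceptable purity and viability. That need not be the last day, since a higher percentage can come with fewer surviving cells.

My summary will say that the later cultures are more mature, as shown by falling CD71 and CD49d. This decision needs no rescue experiment or additional stage control, and I can make it from the files I already have.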